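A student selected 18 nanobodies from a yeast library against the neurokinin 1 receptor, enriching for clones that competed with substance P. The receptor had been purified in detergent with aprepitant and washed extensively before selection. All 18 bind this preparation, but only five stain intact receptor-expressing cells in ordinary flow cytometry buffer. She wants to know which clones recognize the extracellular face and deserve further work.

**Question 1. Can she conclude that the other thirteen bind inside the cell?**

No. A nanobody that reaches into the pocket can touch both receptor and drug, and may bind cells too weakly to detect without that drug. Such clones can emerge even from selections on thoroughly washed receptor. Leftover ligand or a different conformation in detergent might explain this, but neither is established. Her stain cannot distinguish an intracellular binder from an extracellular one that needs aprepitant.

**Question 2. How should she repeat the experiment?**

She should test all 18 with vehicle, aprepitant, any ligand used during expression, an agonist, and at least two other antagonists differing in size and substituents. Vehicle and aprepitant itself matter most. An analog will not do, since one changed functional group can abolish binding.

She preincubates cells with 10 µM ligand for 30 minutes at 4°C, adds an equal volume of nanobody to reach 250 nM, and incubates for an hour. Occupancy, L/(L + Kd), should remain near 99% at the diluted ligand concentration L, so ligands with a Kd above about 50 nM need more. Ligand stays saturating, typically at 5 µM, through washes, secondary staining, and acquisition. She gates on surface receptor using a separate tag and provisionally calls a hit at fivefold over ligand-matched, receptor-negative cells in any condition.

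**Question 3. What should she do with the results?**

She sorts hits into ligand-independent, ligand-blocked, and ligand-dependent groups. Clones negative everywhere remain unassigned and are tested on permeabilized cells. Dependent hits, once confirmed by titration with and without ligand, become candidate allosteric modulators. She tests their function with the partner drug present, for example by titrating it against fixed substance P with and without nanobody. She also measures radioligand dissociation, especially for tight-binding drugs, because a nanobody can slow release without obviously altering signaling.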